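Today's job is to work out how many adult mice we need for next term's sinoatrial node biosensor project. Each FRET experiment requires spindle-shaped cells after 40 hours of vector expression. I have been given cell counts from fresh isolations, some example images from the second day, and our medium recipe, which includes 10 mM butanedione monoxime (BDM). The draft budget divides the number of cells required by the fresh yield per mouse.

That division assumes that a spindle at plating is still a spindle at 40 hours. In BDM I should expect shortening and rounding across the dish, much as with no uncoupler. A few cells will still look fresh, so the example images tell me nothing about yield. We could run short and end up studying an unusual minority.

The biggest improvement is to change to 20 µM (S)-nitro-blebbistatin, which should hold both length and spindle fraction. Ordinary blebbistatin around 6.5 µM holds length, but costs some spindles, and its autofluorescence would hamper our FRET. The evidence is thin and other groups' results are mixed, so I will measure our yield before budgeting.

1. I will divide each of about three pilot isolations among these three supplements and an unsupplemented control.
2. I will plate on laminin with the assigned drug and 10% serum. After four hours at 37°C, I will change to serum-free medium with the same drug and the vector.
3. I will image random wide fields at 0 and 40 hours. Spindle percentage is 100 × elongated cells / all cells, including every rounded one. Cells per field will expose detachment.
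4. I will trace midline lengths and state whether rounded cells count. Both measures go on plots with axes starting at zero, since scarce spindles can still be a normal 90 µm or so.
5. I will use the decline and its variability to size a comparison able to detect deterioration in BDM.
6. After washout, I will compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining with fresh cells. If we have transgenic cAMP reporter mice, I will add isoproterenol dose responses.

Then I can divide the cells required by the usable, sensor-expressing spindles per mouse at 40 hours, allowing enough animals for independent replication. That estimate will not cover longer cultures.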